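A geneticist might reasonably expect that subtracting a whole gene's change in activity from the change in one segment would reveal altered splicing. But some software overstates the whole-gene change, so segments of rising genes falsely appear to have been cut out.

Collagen researchers face something similar when quoting stretch as a percentage of initial spacing. A treatment that shrinks that spacing makes fibrils look more extensible, even if they end up no longer. Both apparent discoveries originate in the benchmark.

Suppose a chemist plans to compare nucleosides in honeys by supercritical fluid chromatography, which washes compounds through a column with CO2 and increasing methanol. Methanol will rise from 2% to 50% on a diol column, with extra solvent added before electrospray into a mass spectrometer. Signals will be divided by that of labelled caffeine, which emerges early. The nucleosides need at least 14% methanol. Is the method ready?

This benchmark also has circumstances all its own, and their effects will reach every answer. Like the gene estimate or initial spacing, caffeine's signal can shift, though unpredictably. In CO2-rich flow the spray probably pulses, even with extra solvent and punctual peaks, so identical honeys could look different.

The chemist should start near 10% methanol, a little below what the first nucleoside needs. That advice rests on early evidence, so six injections of spiked honey extract at each starting level should come first. The higher start earns its place if signals and ratios scatter less, the nucleosides stay separate, and caffeine still emerges after the unretained solvent.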